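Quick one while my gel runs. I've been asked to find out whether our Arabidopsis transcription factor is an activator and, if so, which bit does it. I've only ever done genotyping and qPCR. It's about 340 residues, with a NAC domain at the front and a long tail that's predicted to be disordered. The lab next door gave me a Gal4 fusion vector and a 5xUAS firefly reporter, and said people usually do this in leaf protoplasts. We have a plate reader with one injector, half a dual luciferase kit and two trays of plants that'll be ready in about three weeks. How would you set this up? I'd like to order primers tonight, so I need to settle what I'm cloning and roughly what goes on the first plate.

I'd fuse the full protein and a few pieces to Gal4, with the tail as the best bet, since that's where NAC activation domains usually sit. Order primers for these, adjusting the boundary to your domain annotation:

- Full length tests the intact protein.
- Residues 1 to about 165 cover the NAC domain.
- Residues 166 to 340 cover the tail.
- Three overlapping tail pieces, roughly 166 to 240, 215 to 290 and 265 to 340, locate the activity. Avoid splitting conserved patches rich in acidic and aromatic residues.

Before ordering, check that the vector has a plant promoter and only the Gal4 DNA-binding domain, since yeast versions are common. Keep inserts in frame, add stop codons if Gal4 comes first, and amplify from your cDNA. Ask next door for Gal4-VP16 and a 35S or UBQ10 Renilla plasmid too.

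On the first plate, put your six fusions, Gal4 alone as baseline, VP16 as the positive control and untransfected cells, with three separate transfections per construct. Use leaves from unbolted plants. Mix 20,000 protoplasts in 100 µl with 10 µg of midiprep DNA (5 effector, 4 reporter, 1 Renilla), add an equal volume of 40% PEG 4000 transfection solution for 5 to 10 minutes, wash, and leave for about 16 hours. Practise with the controls first, because healthy protoplasts are the hard part.

One injector is enough. In a white plate, add firefly reagent to the lysates by hand, a few wells at a time, and read, then inject the Renilla reagent and read again. Make that reagent fresh, and check how many assays the kit has left.

Divide firefly by Renilla, express it relative to Gal4 alone, and repeat on three protoplast preparations. An active tail with a weak full-length protein is common for NACs, but confirm expression by Gal4 western before calling anything inactive. If protoplasts prove troublesome, agroinfiltration of Nicotiana benthamiana is more forgiving, though it needs binary vectors.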